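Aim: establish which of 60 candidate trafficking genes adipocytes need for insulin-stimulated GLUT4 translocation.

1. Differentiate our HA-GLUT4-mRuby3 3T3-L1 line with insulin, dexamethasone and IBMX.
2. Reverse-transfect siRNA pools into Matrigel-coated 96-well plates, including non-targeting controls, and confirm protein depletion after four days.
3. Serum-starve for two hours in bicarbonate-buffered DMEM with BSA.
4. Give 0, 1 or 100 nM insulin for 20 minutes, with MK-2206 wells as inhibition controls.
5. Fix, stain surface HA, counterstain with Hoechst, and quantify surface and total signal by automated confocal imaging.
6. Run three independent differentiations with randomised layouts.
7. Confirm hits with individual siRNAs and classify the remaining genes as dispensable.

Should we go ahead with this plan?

Let's work backwards from the word "dispensable" and ask how a gene that adipocytes need could look unimportant here. Failed knockdown is the obvious route, but we are confirming protein depletion, although a small remainder can sometimes suffice. A saturating insulin dose could conceal reduced sensitivity, but the 1 nM condition covers that. MK-2206 shows that we can detect a strong block, and individual siRNAs address off-target hits.

The handling also looks reasonable. Bicarbonate medium holds its pH in a CO2 incubator, and Matrigel helps adipocytes stay attached. Provided we stain without permeabilising, surface HA relative to mRuby3 separates translocation from changes in reporter abundance.

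What concerns me more is the cargo. This line expresses tagged GLUT4 on top of the native protein, from an introduced promoter. GLUT4 storage depends on sorting and retention machinery with finite capacity, so extra transporter can spill into other recycling routes or keep the insulin-responsive pool supplied when sorting is impaired. A knockdown that substantially reduces native GLUT4 delivery could then barely move the reporter. Dividing by total signal could also hide a gene whose job is to protect GLUT4 from degradation. None of our controls tests this, because inhibiting Akt acts upstream and should block both forms. Following up only the hits leaves any false negatives untouched.

I think this is a substantial risk, though we cannot predict which genes it affects, and I would make two changes. We should run all 60 knockdowns in parental 3T3-L1 adipocytes, measuring endogenous surface GLUT4 with a validated antibody against its extracellular region, alongside total GLUT4, under the same insulin conditions. We should also report the remaining genes as showing no detectable requirement at the depletion achieved, since residual protein or a paralogue could still be doing the work.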